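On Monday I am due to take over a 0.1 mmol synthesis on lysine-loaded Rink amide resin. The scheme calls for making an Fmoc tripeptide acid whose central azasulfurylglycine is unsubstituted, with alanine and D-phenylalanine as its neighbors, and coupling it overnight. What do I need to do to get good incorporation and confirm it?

The usual move would be to couple directly and trust a negative Kaiser test. But this very fragment can deliver mainly its N-terminal residue, which consumes the amine too. The evidence is slim, yet an extra step costs less than my building block.

I will make the tert-butyl ester with N-terminal Alloc instead, then protect the sulfonyl-bound hydrazide nitrogen using Fmoc-OSu and sodium carbonate. After ester cleavage with TFA, that version couples intact with diisopropylcarbodiimide and HOBt. I will cap, cleave a sample and accept the batch only on LC-MS.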